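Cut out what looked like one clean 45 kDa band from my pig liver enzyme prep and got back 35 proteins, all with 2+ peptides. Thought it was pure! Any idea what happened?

Your prep may still be quite pure. Finding 35 proteins in one band is normal, because mass spectrometry detects traces far below what Coomassie shows, and many liver proteins run near 45 kDa. Two peptides tells you that a protein is probably present, but little about how much.

Sort the list by iBAQ or summed intensity, or by spectral counts if that's all you have, and set aside keratins and trypsin. If your enzyme accounts for roughly 90% of the remaining signal, the band is mostly what you thought, though that is only an estimate and says nothing about the rest of the lane.

If several proteins are comparably strong, they probably copurified and comigrated. Add a step with different selectivity, such as ion exchange or hydrophobic interaction, and see which protein tracks activity across the fractions. If the extras are mostly keratins, use fresh stain and a clean blade. If they look unrelated to liver, ask the facility about carryover. Also check that they searched pig sequences, especially if your enzyme ranks unexpectedly low.

Next time, load about 1 µg, run the gel further and cut tightly, sending a blank gel slice alongside. To judge the whole prep, submit an in-solution digest too. For kinetics, trace passengers rarely matter unless they act on your substrate or product.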